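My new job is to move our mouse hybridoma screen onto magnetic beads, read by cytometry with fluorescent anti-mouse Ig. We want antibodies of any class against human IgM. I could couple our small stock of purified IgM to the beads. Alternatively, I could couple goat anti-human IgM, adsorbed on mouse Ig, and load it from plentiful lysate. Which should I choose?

The cheaper bead carries an antiserum against a close relative of something in my samples. Such reagents often catch the relative too, unless it was properly represented during their clean-up.

Here the relative is mouse IgM, probably too scarce in a mouse Ig adsorbent to remove the antibodies that bind it. In ELISA, adsorbed anti-human IgM can capture it, so that merely secreting IgM earns a strong anti-mouse Ig signal. I suspect beads would inflate the hit list likewise.

I'll couple the purified antigen, since a sandwich that cross-captures can't tell real IgM binders from irrelevant ones. If stock runs short, I'll use capture beads only to seek IgG, adding labelled protein G as an IgM-blind detector and coupling F(ab')2 fragments so that it can't bind the goat antibody. Irrelevant mouse IgM should then read at background, with or without lysate, while a known IgG binder stays positive on loaded beads.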